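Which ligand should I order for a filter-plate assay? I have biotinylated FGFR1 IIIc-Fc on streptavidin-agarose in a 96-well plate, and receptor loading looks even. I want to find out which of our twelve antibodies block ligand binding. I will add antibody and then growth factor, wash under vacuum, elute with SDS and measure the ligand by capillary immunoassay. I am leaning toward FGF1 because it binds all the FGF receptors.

Order FGF2. FGF1 can bind strongly to streptavidin-agarose with no receptor present, and SDS will elute that along with the ligand you care about. If the resin contributes as much as the receptor does, a perfect blocker will appear to block only half the binding. You might expect the more basic FGF2 to be stickier, but charge is a poor predictor here.

After the antibody step, add 5 µg FGF2 per well for an hour at 4°C. Wash with buffer containing 0.3% Nonidet P-40 and finish with PBS. Put ligand through the same steps in wells holding an equal volume of bare resin. Calculate (ligand in the test well − ligand in the bare well) / captured receptor, and compare that with your no-antibody value.

The evidence behind this advice is narrow and the recipe is not optimized, so try a few wells first. Bare resin should retain far less than receptor-loaded resin. Then try lower ligand doses, since excess FGF2 could hide competition. If you later need FGF1, screen supports and blocking conditions with ligand alone.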